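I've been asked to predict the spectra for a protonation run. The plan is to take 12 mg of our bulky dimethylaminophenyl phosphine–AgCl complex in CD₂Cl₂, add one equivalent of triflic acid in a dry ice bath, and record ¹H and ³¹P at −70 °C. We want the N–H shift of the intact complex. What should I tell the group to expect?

My first sketch changes only the nitrogen, but that assumes a labile metal will stay put when it has an insoluble form available. Wherever a solid can drop out, it keeps pulling on the equilibrium that feeds it. A site that was occupied becomes free, and the reagent can end up there.

Our solid would be AgCl and the vacated site phosphorus, and triflate offers silver little reason to remain dissolved. That is the probable explanation for what triflic acid does to this kind of complex, even this cold: it gives the phosphonium salt. So I expect a precipitate, a proton-decoupled ³¹P singlet, and a P–H doublet near 6.6 ppm. We would spend the sample without seeing our target. HBF₄ would probably do the same, though it is untested.

I'd normally avoid an anion that binds the metal, yet here that binding seems to be the protection. HCl gives a species best assigned as an ammonium/P–AgCl₂⁻ zwitterion. I'll propose one equivalent of 4 M HCl in dioxane, 0.25 µL per µmol, added and transferred cold. Then I expect an N–H near 10 ppm, perhaps beside some unconverted complex. The ³¹P signal may be shapeless at −70 °C, so I'll warm to −60 and then −50 °C to resolve the Ag–P doublet, roughly 485 Hz. I'll stop there, because decomposition begins above it.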